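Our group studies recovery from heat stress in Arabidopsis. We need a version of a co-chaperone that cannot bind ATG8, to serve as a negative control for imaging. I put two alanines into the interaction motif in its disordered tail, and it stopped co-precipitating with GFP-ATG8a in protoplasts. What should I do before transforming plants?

ATG8a is only one of nine Arabidopsis isoforms, so your negative control might still bind several others. Alongside it, prepare a deletion extending from one residue before the motif's aromatic position to about eight after it. Compare wild type and both variants with all nine baits, adjusting for input and bait recovery. Choose a normally expressed, correctly localized variant that loses nearly all binding throughout the family, favoring the alanines if both qualify. The deletion window is borrowed from sparse evidence outside plants, so let those pull-downs decide.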